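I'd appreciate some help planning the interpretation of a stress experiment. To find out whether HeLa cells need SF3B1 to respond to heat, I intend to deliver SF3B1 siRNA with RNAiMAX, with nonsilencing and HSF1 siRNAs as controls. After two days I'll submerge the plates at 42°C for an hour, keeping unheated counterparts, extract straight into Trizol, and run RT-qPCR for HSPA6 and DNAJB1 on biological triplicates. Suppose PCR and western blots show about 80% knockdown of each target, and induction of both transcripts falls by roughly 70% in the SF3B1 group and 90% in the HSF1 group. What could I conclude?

My readout responds to the amount of each transcript present after an hour of heat, relative to a reference RNA. If SF3B1 were irrelevant, I'd expect its knockdown to look like the nonsilencing control. The 90% fall with HSF1 siRNA shows that the assay reports the expected pathway, so I need to ask what else could give a 70% fall.

Because SF3B1 is a splicing factor, I first wonder whether the transcripts are made normally but go unspliced and are degraded or missed by the primers. That could affect DNAJB1, which has introns. HSPA6 is intronless, however, so faulty splicing of the readouts cannot explain both.

Could the siRNA treatment itself be responsible? The nonsilencing control covers lipid and RNA exposure, though not sequence-specific off-target effects. An unintended target would have to cut the response more than threefold, approaching the effect of depleting HSF1 itself. That is possible, but less likely than an effect of the verified 80% loss of the intended protein. A second, nonoverlapping siRNA would be a sensible confirmation.

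I also consider whether losing an essential protein distorts the ratio through sick cells or shifted baselines. Normalization handles lower cell numbers, and the unheated samples handle a steady shift in the reference RNA. A roughly threefold rise in basal expression could mimic lost induction, but I would see that directly by comparing heated and unheated levels separately. Broadly reduced transcription could contribute, which limits how selective I can call the effect, but it would still be a consequence of losing SF3B1.

I would conclude that HeLa cells need normal SF3B1 levels for full heat induction of HSPA6 and DNAJB1, supporting a role in the heat shock transcriptional response. The remaining 30% could reflect residual SF3B1, so I wouldn't claim an absolute requirement. The result also leaves open whether the effect is direct, and I would next blot for HSF1 in the SF3B1-depleted cells.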